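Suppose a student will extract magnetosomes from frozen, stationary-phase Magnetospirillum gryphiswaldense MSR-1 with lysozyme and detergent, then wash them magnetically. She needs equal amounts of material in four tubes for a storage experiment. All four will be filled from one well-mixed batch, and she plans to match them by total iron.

1. When can iron misrepresent magnetosome yield?

It can mislead when ranking extractions that leave different numbers of whole cells, since iron inside those cells is measured along with released crystals.

2. Does that affect these tubes?

No. They share a single well-mixed source, so any bias is the same in each, and equal iron means equal amounts of the preparation.

3. How should she proceed?

She should digest a sample, measure its iron concentration, and divide the desired iron mass by that concentration. She should then dispense that volume into each tube, mixing between withdrawals.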